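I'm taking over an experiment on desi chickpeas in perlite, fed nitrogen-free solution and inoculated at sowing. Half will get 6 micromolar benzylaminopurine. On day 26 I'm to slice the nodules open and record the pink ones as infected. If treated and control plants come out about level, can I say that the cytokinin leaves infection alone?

Nitrate suppressing nodulation would be the usual concern, but the feed contains none.

I'm less easy about letting one trait define identity in plants whose development we've altered. A trait that's unique in familiar material may be shared elsewhere, and then the count runs high. The surface markers that isolate glial progenitors from spinal cord yield mostly neurons in embryonic rat dorsal forebrain.

My intruders would be hormone-induced pseudonodules. They would top up the treated group alone, so level counts could mask a real fall in infection.

In chickpea these can be pink by this age, with peripheral vascular bundles too, and still hold no rhizobia. So I'll section centrally whatever the colour, at 100 micrometres, and stain with 0.05% toluidine blue, pH 4.4. I'll set staining time on uninoculated treated plants and inoculated controls, then compare only structures containing large central cells filled with dark purple.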